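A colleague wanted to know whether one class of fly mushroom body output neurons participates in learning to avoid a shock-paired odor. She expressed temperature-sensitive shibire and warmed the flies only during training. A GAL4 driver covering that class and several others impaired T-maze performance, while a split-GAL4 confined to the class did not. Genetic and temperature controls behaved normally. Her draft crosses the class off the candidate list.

Return to the wider driver and spare just the candidate class, using GAL80 expressed there independently of GAL4. Confirm with a reporter that the other cells retain expression, then repeat warm training beside flies lacking GAL80. If learning comes back, the class contributes.

The split-GAL4 result cannot justify crossing it off, because unsilenced neurons may compensate, or that driver may block transmission too weakly. This reasoning comes from worms, so let the experiment decide whether it holds here. Describe any rescue as evidence for a circuit that includes these cells.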